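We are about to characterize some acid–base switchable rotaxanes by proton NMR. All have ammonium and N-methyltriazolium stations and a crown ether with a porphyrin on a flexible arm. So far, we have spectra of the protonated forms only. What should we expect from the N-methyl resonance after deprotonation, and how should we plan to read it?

The methyl's movement reflects shielding lost and gained between two states. A plain crown adds shielding on arrival, giving an upfield change. Your dications, however, probably start tightly folded, with the porphyrin covering the free triazolium. Shuttling removes that stronger shielding.

Plan therefore on a downfield change near 0.6 ppm, and accept it as consistent with switching. Folding remains a likely explanation with limited direct support, so check ring position through the downfield triazolium C–H shift, and test whether a porphyrin-free analogue restores the upfield methyl response.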